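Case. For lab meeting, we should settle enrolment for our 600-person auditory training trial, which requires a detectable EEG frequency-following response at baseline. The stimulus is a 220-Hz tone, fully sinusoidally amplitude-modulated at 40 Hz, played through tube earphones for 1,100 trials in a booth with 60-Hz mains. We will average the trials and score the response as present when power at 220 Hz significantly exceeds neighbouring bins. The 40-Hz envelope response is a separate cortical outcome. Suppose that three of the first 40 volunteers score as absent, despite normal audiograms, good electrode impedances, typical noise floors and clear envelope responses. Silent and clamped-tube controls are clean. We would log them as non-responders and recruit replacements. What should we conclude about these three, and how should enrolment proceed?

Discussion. Normal audiograms, good impedances and typical noise floors argue against poor hearing or poor recording, and the clear envelope responses show that sound arrived. Averaging opposite stimulus polarities would cancel the carrier response, but in everyone, whereas 37 people passed. Nor are those passes likely to be electrical leakage, since clamping the tube removes them.

That leaves what the electrodes physically measure. The scalp response is known to sum several phase-locked generators along the auditory pathway, each with its own delay. At 220 Hz a cycle lasts about 4.5 ms, so two similarly sized contributions arriving about 2.3 ms apart would nearly cancel. Such delays are ordinary between auditory nuclei, and individual anatomy will shift the frequency at which cancellation occurs. A healthy listener could therefore have strong phase locking and almost no scalp signal at exactly 220 Hz. More trials would help little, and the much slower 40-Hz response could be unaffected.

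Can your existing data test this? A cancellation notch should be local in frequency, whereas a general deficit should not. Modulation also puts tones at 180 and 260 Hz into your stimulus, each at half the carrier amplitude. The lower one coincides with the third mains harmonic, making it a poor test. The upper one avoids harmonics of both 60 and 40 Hz, so a response there would show frequency following. Its absence would be less telling, because that sideband is weaker and may share the notch.

I am confident that these results do not establish non-response. Cancellation is my leading explanation, though it remains unproven. At the present rate you would turn away about 49 people while filling 600 places, possibly for their response geometry alone.

Record the three as undetected at 220 Hz, and examine their 260-Hz bins before replacing anyone. Then continue enrolment under a uniformly amended rule: anyone failing at 220 Hz, including these three, gets a retest at prespecified carriers such as 190 and 270 Hz, and qualifies with a response at either, using a threshold corrected for the extra tests.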